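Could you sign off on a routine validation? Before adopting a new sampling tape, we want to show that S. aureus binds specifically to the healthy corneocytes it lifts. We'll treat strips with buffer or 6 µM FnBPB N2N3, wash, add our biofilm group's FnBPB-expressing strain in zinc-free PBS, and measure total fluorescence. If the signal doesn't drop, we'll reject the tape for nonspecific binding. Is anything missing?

Your acceptance rule assumes that a bound competitor is inert towards the bacteria. Yet this competitor is copied from their own surface, from a protein involved in sticking cells together. Material like that can close off the original binding sites while gathering cells onto itself, and a total signal can't distinguish the two routes.

With FnBPB N2N3 on healthy corneocytes, adherence can remain about level while aggregates appear. The evidence is narrow, and a bridge between the domain and bacterial FnBPB is only a hypothesis. Leaving out zinc is no protection, however, because the effect occurs in PBS. You could reject a perfectly good tape.

Before running it, change the deciding blocker to ClfB N2N3, a different adhesin domain that shares the ligand loricrin. Keep buffer and FnBPB for comparison, and add nonbinding ClfA, using each protein at 6 µM for 40 minutes at room temperature. Make sure that the strain lacks redundant adhesins, and include an FnBPB-negative one for background. Image at least ten cells per condition from each of three donors, scoring clumping as well as numbers. Pass the tape if background is low and ClfB inhibits while ClfA doesn't.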